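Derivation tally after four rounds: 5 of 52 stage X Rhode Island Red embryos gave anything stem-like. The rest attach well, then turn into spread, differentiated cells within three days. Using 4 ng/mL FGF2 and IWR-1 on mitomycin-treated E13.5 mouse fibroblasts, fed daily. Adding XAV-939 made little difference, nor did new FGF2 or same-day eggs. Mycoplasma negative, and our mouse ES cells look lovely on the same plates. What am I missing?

My best bet is the feeders. In FGF2 with Wnt inhibitors, most chick blastoderm cells differentiate on primary mouse fibroblasts, even with both inhibitors, whereas the STO mouse fibroblast line supports colonies from most embryos. The reason is unknown, and feeder batches vary, so test it side by side. Healthy mouse ES cells don't show that chicken requirements are met.

1. Switch to STO. Treat with 10 µg/mL mitomycin C for two hours, wash, and plate on 0.1% gelatin the day before. Use both IWR-1 and XAV-939, and keep FGF2 at 4 ng/mL, as higher doses impair passaging.
2. Large clumps differentiate quickly. Dissociate gently and make the first passage at two to three days, before they spread.
3. LIF signalling may be weak, because mouse LIF from feeders works poorly on chick cells. If STO isn't enough, try chicken LIF at 10 to 20 ng/mL.

Next round, pool about a dozen blastoderms and split them between your current feeders, STO, and STO plus chicken LIF, with and without early passage. Pooling removes embryo variation. Score flat colonies with large nuclei on day 3 and NANOG or PouV after two passages. Expect only several passages even on STO, so freeze early.

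If none holds, or you need long-term lines, replace FGF2 and XAV-939 with ovotransferrin and the PKC inhibitor Gö6983. Try about 2.5 µM IWR-1 with 1 to 3 µM Gö6983 in a serum-free base, titrating the ovotransferrin. Mammalian transferrin is a poor substitute. The older fallback is STO with buffalo rat liver conditioned medium.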